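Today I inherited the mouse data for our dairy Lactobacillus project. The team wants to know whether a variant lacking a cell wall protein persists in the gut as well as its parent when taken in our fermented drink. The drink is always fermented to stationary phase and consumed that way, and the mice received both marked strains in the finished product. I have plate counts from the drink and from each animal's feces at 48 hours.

A competition measures how strains perform from the state in which they were swallowed. That causes trouble when someone uses overnight cultures to judge an envelope gene's overall importance, because a mutant that is misshapen during growth can look sound at rest. For such a claim I would want an exponential inoculum too.

Our question, however, concerns a drink that is always consumed at stationary phase, and the mice got exactly that. Any protection the variant gains from resting is part of its real performance in the product. Dosing growing cells would spend animals on a condition nobody will use, so the usual analysis is right.

I will take each mouse's variant-to-parent ratio and divide it by the ratio plated from the drink. Then I will average the logs, calculate a confidence interval, and convert back to a geometric mean competitive index. A narrow interval around one will mean similar persistence, while an interval wholly below one will mean a disadvantage. My summary will give the result for stationary-phase cells delivered to mice in the drink and counted at 48 hours.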